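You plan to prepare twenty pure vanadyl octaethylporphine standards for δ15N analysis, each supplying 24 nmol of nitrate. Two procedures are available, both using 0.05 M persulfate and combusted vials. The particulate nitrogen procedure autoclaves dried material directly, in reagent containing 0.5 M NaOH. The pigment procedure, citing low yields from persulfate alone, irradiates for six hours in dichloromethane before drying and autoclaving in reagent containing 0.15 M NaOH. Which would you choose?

The argument for the longer procedure treats a failure of one formulation as a failure of the oxidant in general. Yet an oxidant's performance depends on its medium, especially when it consumes that medium while reacting. An extra step can then appear essential when a different mixture would make it unnecessary.

Persulfate at 0.05 M removes about 0.1 M hydroxide as it breaks down. The pigment recipe is left with roughly 0.05 M, and the particulate recipe with 0.4 M. Assuming that both need irradiation undervalues the second, and costs six hours as well as extra solvent, which adds nitrogen to the blank.

The arithmetic alone does not prove that direct digestion works. For this pure compound, however, the strongly alkaline reagent does recover nearly all the nitrogen without ultraviolet light, with no loss of isotopic precision. The low yields probably arise from scant base rather than insolubility, though the evidence is limited.

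Choose the particulate procedure. Use 1.35 g recrystallized potassium persulfate and 2.0 g NaOH per 100 mL. Since each molecule carries four nitrogen atoms, dry 6 nmol of pigment per vial. Add 1 mL of reagent, cap tightly, and autoclave for 55 minutes at 120°C alongside blanks. Confirm that blank-corrected nitrate is near 24 nmol, and check δ15N against an elemental analyzer value, aiming for agreement within 0.4‰.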